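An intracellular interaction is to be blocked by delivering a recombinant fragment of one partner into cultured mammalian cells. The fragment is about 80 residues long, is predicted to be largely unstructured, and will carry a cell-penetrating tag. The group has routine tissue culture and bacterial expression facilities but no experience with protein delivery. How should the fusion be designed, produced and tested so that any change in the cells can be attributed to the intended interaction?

Build the experiment around a matched control carrying two or three substitutions that abolish binding, and demonstrate cytosolic delivery separately, because most tagged protein stays trapped in endosomes.

1. Design the fusion as His-SUMO, followed by TAT, a short flexible linker, the fragment and a small detection tag. Make the binding mutant with the same net charge, so that uptake is comparable.
2. Express in E. coli and purify both proteins natively on nickel with 0.5 to 1 M NaCl to strip nucleic acids. Urea can help if proteolysis is troublesome, but a fragment that binds through two separated motifs may need local structure that does not recover afterwards. Cleave off SUMO, polish by cation exchange, remove endotoxin and confirm the intact mass.
3. Show in vitro that the finished fusion competes with the interaction and the mutant does not. If a two-motif fragment needed urea, compare it with a small native batch for displacement of a probe from the weaker motif's pocket, since overall binding can hide the damage.
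4. Treat cells with 0.5 to 10 µM for one to two hours in low serum, measuring viability alongside. Follow persistence by western blot, since disordered fragments can disappear within hours.
5. Confirm cytosolic access by split luciferase complementation or live imaging. Fixation can redistribute these peptides and mimic delivery.
6. Show that the endogenous interaction falls, by co-immunoprecipitation or proximity ligation, at the doses that produce the phenotype. The mutant and the tag alone should do neither.

Before making protein, express the fragment and mutant from plasmids as a cheap test of the idea. If that works but the fusion fails, electroporate the purified fragment.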